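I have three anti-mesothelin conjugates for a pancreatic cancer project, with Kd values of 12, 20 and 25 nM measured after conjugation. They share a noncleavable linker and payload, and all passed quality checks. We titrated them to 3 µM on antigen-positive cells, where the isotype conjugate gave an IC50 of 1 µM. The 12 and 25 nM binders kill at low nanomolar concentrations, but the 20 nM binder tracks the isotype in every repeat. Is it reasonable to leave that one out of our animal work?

The isotype IC50 of 1 µM is the number that settles this. Background killing starts so late in your assay that even moderate binders nearly saturate their target first.

Occupancy at that concentration is roughly C/(C + Kd), which for your doubtful candidate is 1,000/1,020, or 98%. You would have reason to keep it if the isotype killed at around 1 nM. Cells would then die nonspecifically while only about 5% of the target was occupied, and the assay could conceal a conjugate that works very well in animals. Your titration gave this one a fair test, and the activity of the slightly weaker 25 nM binder confirms that affinity is not the obstacle. Poor uptake or unproductive trafficking is more likely.

So yes, leave it out. Take the other two into xenografts with the isotype conjugate, matching molar dose and drug loading. Use doses descending in roughly threefold steps, watch for regrowth over six to seven weeks, and decide on durability and tolerability.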